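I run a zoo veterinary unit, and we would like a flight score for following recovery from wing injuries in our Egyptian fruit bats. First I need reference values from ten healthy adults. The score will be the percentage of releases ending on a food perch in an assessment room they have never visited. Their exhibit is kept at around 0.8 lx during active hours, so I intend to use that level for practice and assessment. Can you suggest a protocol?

Your score reflects flying ability only when a bat knows where to go. If these animals first meet the room at 0.8 lx, healthy ones may keep missing because they have not learned the perch's position, and your reference range will be misleadingly low. The species seems to learn spaces mainly by sight, although it can manage a familiar space in very little light. Teach the destination in a lit room before measuring anything in a dim one.

Begin at approximately 28 lx. Bolt the perch down, record its exact position, and hang fruit in closed mesh containers elsewhere so that scent is a poor guide. Let the animals explore until they feed at the perch.

Next, with the lamps still up, release them individually from changing positions. Allow a three-minute break after each landing. Every bat should achieve 80% on two consecutive days before moving on.

Now drop to 0.8 lx without rearranging anything, and practice until the bat earns the same pass again. Only subsequent sessions belong in your reference data. Let performance decide the timetable. For an animal that gets stuck, returning to the light or dimming by degrees is reasonable, though unproven.

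Expect healthy, trained bats to land roughly eight times in ten. Include landings that take several attempts, and note direct arrivals separately, because circling increases in dim light even with sound wings.

Replace the perch precisely after cleaning, since a bat flying from memory can miss one that has moved only 15 cm. You can check this in healthy animals by shifting it for a single mid-session flight, at most once daily, and watching where they head.

Future patients will need the same familiarity before their scores are comparable. The approach has only slender evidence behind it, so try it with a few adults first, and do not assume it carries over to less visual bats in your collection.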